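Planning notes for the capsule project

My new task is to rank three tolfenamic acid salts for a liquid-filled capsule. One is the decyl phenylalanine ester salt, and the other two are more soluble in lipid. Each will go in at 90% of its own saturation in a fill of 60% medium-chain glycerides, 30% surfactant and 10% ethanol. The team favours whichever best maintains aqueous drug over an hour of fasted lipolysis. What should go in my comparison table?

I need columns for 5 and 15 minutes as well as for just before enzyme and 60 minutes. The phenylalanine ester salt disperses well in this fill, drops into dense oil and some precipitate within minutes of digestion starting, and is mostly aqueous again at the hour. Ranking on the endpoint would credit it with a steadiness it lacks.

I cannot assume that every salt starts high, either. Some more lipid-soluble salts, loaded more heavily in this fill, are mostly in dense oil before enzyme goes in. Drug leaving that oil can become aqueous or precipitate, depending on the salt. A pre-enzyme and 5-minute pair therefore might not bracket each candidate's range.

I will run replicates, inhibit each sample immediately and spin them all at 9,800 g for 15 minutes at 37 °C. I will assay the aqueous layer, avoiding the oil above the pellet, and correct for dilution. Any early value clearly under both ends gets flagged as a trough. I will rank on the complete profiles, showing each salt's lowest measured value beside its final one.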